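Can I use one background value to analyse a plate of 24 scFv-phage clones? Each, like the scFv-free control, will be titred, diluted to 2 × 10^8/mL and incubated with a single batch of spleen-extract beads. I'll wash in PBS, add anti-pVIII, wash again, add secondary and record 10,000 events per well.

Differences between bead preparations would be the usual worry, but you are using just one.

Sharing a blank is risky when a stain picks up passively stuck particles, because heavier inputs leave more behind. With raw supernatants, washing before anti-pVIII can make strong producers look positive. There it helps to stain before washing, probably because free phage tie up surplus antibody.

That bias needs titres that differ, and it emerges towards 10^10/mL. Yours are matched to each other and to the control, fiftyfold below that level, so no clone gains from its yield. Keep your washes as planned, average the control wells' geometric mean fluorescence, and divide every clone's value by that one figure.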